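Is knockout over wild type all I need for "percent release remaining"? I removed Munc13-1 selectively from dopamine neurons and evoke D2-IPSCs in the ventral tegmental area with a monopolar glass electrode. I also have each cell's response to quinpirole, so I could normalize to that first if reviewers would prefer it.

Either ratio can overestimate survival, because your electrode also fires norepinephrine axons, whose transmitter reaches the same D2 receptors that quinpirole tests. Their contribution is modest in wild types but may approach half of a knockout's response. Evidence is sparse and comes from the nigra, so test your region.

After a stable baseline, give both groups 1 µM UK14,304 for about eight minutes to inhibit those axons through α2 autoreceptors. Verify that 1 µM idazoxan reverses the drop, which rundown would not allow. Then divide knockout by wild type using the mean amplitudes recorded in UK14,304.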